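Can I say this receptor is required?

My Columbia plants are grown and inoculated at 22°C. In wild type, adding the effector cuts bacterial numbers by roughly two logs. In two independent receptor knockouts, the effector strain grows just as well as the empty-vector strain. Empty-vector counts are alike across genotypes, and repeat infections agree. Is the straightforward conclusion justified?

It is. Temperature deserves a second look when a knockout stays resistant. Columbia rps4 mutants, for instance, can look normal at 22°C, partly through SNC1, yet be fully susceptible at 24°C. Experience with that shift is mixed, so anyone with a null result should test both temperatures locally.

Your knockouts have already lost all protection, so no backup is hiding their phenotype. Compute each genotype's empty-vector minus effector difference in mean log10 counts, and report that the receptor is required for about two logs of protection in Columbia at 22°C.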